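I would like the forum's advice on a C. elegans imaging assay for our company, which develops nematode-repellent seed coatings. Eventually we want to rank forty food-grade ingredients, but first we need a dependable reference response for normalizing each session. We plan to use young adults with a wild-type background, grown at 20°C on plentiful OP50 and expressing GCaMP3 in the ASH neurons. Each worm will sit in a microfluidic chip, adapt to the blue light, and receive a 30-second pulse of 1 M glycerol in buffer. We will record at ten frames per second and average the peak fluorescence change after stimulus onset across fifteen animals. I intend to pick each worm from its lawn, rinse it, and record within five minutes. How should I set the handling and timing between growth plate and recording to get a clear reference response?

A 1 M glycerol pulse is a strong stimulus for ASH, and GCaMP3 at ten frames per second can readily capture the resulting calcium rise. The planned light adaptation addresses the neuron's own response to blue light, while one pulse per animal avoids adaptation to repeated glycerol. Age, temperature and diet are already controlled.

The remaining assumption is that a worm just picked, rinsed and loaded is in a suitable, repeatable state. Handling might briefly disturb its responsiveness, which would argue for a rest on an unseeded plate. However, food enhances ASH-mediated responses through dopamine and serotonin, and that enhancement fades within minutes of removal. A rest without food, as often used for imaging attractive odour responses, could therefore weaken this reference. Five minutes is too short for real starvation, and nothing stated suggests that gentle loading would suppress the response to so strong a stimulus.

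Prompt recording is thus the better choice, although “within five minutes” could place animals at different points in the decline of the food effect. That might barely show with a nearly saturating glycerol pulse, yet matter for weaker ingredients, in which case normalization would not remove it. Fixing the interval costs nothing.

The plan should be kept, with stimulus onset set at five minutes after leaving the lawn. Each worm stays on food until its turn, is rinsed briefly in the imaging buffer, and is loaded by three minutes. It then receives two minutes of blue light under buffer flow, with the last ten seconds serving as baseline, followed by the pulse. Animals that miss the loading deadline are replaced, and the same schedule is later used for the ingredients.

A clear rise within seconds of onset is expected in most animals. Confidence is high that fifteen worms will give an unmistakable reference response, and moderate that its amplitude will track session differences in sensitivity to weaker repellents.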